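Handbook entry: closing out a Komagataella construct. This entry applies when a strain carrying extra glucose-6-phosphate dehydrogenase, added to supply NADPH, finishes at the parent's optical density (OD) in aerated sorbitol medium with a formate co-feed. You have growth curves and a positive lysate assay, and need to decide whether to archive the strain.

Most people first try a stronger promoter. However, extra NADPH can raise reactive oxygen species (ROS) enough to cancel its benefit, especially while formate inhibits respiration. Do this instead.

1. Grow three independent clones per strain with and without 10 mg/L butylated hydroxytoluene, which scavenges radicals. Match the acetone solvent, and reduce the dose if the parent suffers.
2. Passage repeatedly alongside carbon-free flasks, because reserves can support about two doublings.
3. Divide the treated engineered-to-parent OD ratio by the untreated ratio, which removes general stress relief. Require a result above one, judged by its log-scale confidence interval, and an engineered strain that beats the parent under treatment.
4. Measure ROS with dichlorofluorescin diacetate, because labs disagree on whether added NADPH raises or lowers it. If protection leaves ROS high, the test settles nothing.
5. Confirm any rescue with a six-hour, 10 µM menadione preculture, which induces the cell's own defenses. Then keep the construct and add cytosolic superoxide dismutase or glutathione reductase.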